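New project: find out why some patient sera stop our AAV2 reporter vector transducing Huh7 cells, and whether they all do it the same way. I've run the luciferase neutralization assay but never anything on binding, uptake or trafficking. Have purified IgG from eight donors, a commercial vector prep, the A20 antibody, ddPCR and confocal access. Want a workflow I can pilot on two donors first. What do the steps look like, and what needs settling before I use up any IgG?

I'd measure binding, uptake and nuclear delivery at matched neutralization, piloting one strong and one moderate donor.

Before using IgG, find a vector dose that works across readouts, starting around 10,000 genomes per cell, and ask for the empty capsid fraction, since empties soak up antibody. Confirm that trypsin strips cold-bound vector. Settle detection too: patient IgG may mask the A20 epitope, so plan a check on antibody-coated vector on glass, with dye-labeled vector as the fallback.

Then retitrate each IgG at that vector dose and use its IC90, preincubating for an hour at 37°C. Include no IgG, nonneutralizing IgG, heparin at about 100 µg/mL to block binding, and A20 as a post-attachment neutralizer.

Measure cell-associated genomes by ddPCR after an hour at 4°C, and also after 15 and 60 minutes at 37°C, since cold binding can miss warm effects. Trypsinize parallel warm wells for uptake, normalizing everything to a host gene. Image at 2, 8 and 24 hours, recording total particles per cell as well as the nuclear fraction.

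The first step that drops is your candidate block, but check that its size explains the luciferase loss. If all look normal, investigate uncoating. Repeat three times, then take the discriminating assays to the other six donors, expecting some mixed mechanisms from polyclonal IgG.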